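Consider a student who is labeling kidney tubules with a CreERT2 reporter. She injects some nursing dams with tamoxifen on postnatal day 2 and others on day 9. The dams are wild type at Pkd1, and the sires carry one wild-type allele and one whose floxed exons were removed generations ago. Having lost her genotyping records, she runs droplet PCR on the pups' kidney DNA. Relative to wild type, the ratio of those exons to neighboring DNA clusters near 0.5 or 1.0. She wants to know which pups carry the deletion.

Notice that this deletion came from the father. A pup that inherited it has carried it in every cell since conception, and none of these pups has a floxed Pkd1 segment left to excise.

When would we worry about those injection dates? We would worry if tamoxifen in the milk had to create the deletion. Measured Pkd1 deletion in kidney can then fall from roughly a quarter of floxed alleles with day 2 induction to around 1% after the first week, much faster than growth predicts. Excised DNA can also linger as circles and be counted as intact. We would measure each induction age separately and confirm with a calibrated assay for the recombined junction.

Here, the excision happened in an ancestor, so neither induction age nor leftover circles can affect the ratio. She should read it as ordinary copy number. Twice the normalized ratio gives intact copies per diploid genome, making pups near 0.5 heterozygous and pups near 1.0 wild type. With her usual controls in order, she can assign the genotypes.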